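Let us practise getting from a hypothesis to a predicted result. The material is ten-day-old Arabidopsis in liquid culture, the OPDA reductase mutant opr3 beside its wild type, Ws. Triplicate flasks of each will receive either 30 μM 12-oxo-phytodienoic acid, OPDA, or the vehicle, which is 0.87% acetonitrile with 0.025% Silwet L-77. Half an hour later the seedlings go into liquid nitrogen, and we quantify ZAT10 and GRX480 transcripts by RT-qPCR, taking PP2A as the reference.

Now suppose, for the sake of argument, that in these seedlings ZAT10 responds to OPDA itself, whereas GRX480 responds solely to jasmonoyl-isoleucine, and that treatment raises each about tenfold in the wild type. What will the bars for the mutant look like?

We first notice that opr3 is not a perfect block. Its insertion lies in an intron, so some functional transcript can be made under certain conditions, and a minor route to jasmonic acid bypasses OPR3 altogether. Could the mutant turn our applied OPDA into enough jasmonoyl-isoleucine to mimic the wild type?

For that to happen, these inefficient routes would have to replace the main enzyme quickly enough for the hormone to accumulate and drive transcription within half an hour. Residual synthesis can matter during days of infection, but we have uninfected seedlings and a brief treatment. We therefore expect only a small fraction of normal conversion, which might lift a bar slightly but should leave the contrast clear.

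Now we can draw the result, setting each genotype's vehicle control to one. ZAT10 needs only OPDA, which we supply directly, so its bar in the treated mutant rises roughly tenfold, much as in Ws. GRX480 needs OPDA to be reduced, shortened and joined to isoleucine. With the reduction largely blocked, its bar stays near one, far below the tenfold rise in Ws.

Our graph thus has two tall bars for the treated wild type, and for the treated mutant a tall ZAT10 bar beside a GRX480 bar close to baseline.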